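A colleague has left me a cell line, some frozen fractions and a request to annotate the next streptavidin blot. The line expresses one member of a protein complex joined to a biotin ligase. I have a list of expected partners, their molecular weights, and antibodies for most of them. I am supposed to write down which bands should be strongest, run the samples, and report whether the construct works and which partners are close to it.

My instinct is to put the fusion first, its untagged copies second and everything else below. But that considers only distance. A better approximation is nearby quantity × closeness × ease of biotinylation, and the last factor can overturn the order. Being attached to the enzyme does not make a protein easy to label.

So I will begin by searching for any occasion on which a neighboring ligase labeled the bait or these partners well. If the bait is a known poor substrate, I will predict a pale fusion, little or no native band, and darker neighbors. Otherwise I will pencil in a dominant fusion, which is the usual outcome. The evidence for reversals is qualitative and comes from one organism, so I should not presume one here.

Next I need a ligase-only sample, since natural biotin carriers and nonspecific labeling will both contribute bands. For identities, I will run a single wide lane, cut the membrane lengthwise, and give each strip either streptavidin or one antibody. Once I fit the strips back together, I can distinguish an absent protein from one that is present without detectable biotin.

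A weak fusion band will not condemm the line. Correct localization and labeling of other proteins beyond the control will satisfy me. If there is no labeling at all, I will check expression, enzyme activity and the biotin supply.

The step worth budgeting time for is new cloning. Any expected partner that is faint, missing or buried under the fusion band should carry the ligase in a second experiment. If it then marks our original bait strongly while its own tagged and native forms stay pale, I have a neighbor that probably accepts biotin badly. If it marks itself readily, I need to think about abundance or tag geometry as well.

My report will count strong, specific labeling in either direction as support for proximity and leave double negatives undecided. It will make no claims about affinity or direct contact.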